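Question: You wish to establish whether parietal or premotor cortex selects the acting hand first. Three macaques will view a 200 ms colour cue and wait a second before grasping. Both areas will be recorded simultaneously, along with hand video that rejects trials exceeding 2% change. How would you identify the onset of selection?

Model answer: The design treats passing a limit as being motionless. Yet a limit restricts only magnitude, so what passes may still differ systematically between conditions. Here a slight twitch of the cued hand could probably evoke transient tuning through commands or feedback. An area's tuning onset might then mark the twitch rather than its own part in selection, and the area more sensitive to the twitch could seem to lead.

Begin, therefore, with behaviour. Extract each hand's luminance and centroid, taking reference values before the cue so that early twitches stay visible. For each monkey's accepted trials, predict the instruction from cue and delay motion by cross-validated linear discriminant analysis, against shuffled labels. Check whether early tuning exists in monkeys whose motion is uninformative, and compare the areas' tuning onsets in those animals. Report onsets from the others as possibly movement-related.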